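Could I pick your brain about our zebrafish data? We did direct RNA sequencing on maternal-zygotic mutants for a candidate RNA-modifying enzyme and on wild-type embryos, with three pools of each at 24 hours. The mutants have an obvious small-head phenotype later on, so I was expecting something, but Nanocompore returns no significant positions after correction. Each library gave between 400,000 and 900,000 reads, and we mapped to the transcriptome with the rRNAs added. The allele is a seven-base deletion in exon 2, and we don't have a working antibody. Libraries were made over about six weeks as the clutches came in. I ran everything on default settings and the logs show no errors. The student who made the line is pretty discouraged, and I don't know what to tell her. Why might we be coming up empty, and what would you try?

My best bet is that the target was barely sequenced. At that depth, most transcripts miss Nanocompore's default minimum of 30 reads per sample, so first count the positions actually tested.

- Standard libraries capture polyadenylated RNA and largely miss rRNA and tRNA. Let the enzyme's closest homologue suggest the substrate, then use targeted adapters or deeper sequencing.
- Batch variation could mask a subtle signal. Check whether samples cluster by date, and prepare future pairs together.
- The allele may retain function through exon skipping or a downstream start, so sequence the mutant cDNA.

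Next I'd run nucleoside LC-MS/MS on rRNA, small RNA and mRNA fractions, which also catches modifications nanopores barely register.

Tell your student that this doesn't rule out her hypothesis. Rescue with wild-type but not catalytically dead mRNA would strongly support it.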